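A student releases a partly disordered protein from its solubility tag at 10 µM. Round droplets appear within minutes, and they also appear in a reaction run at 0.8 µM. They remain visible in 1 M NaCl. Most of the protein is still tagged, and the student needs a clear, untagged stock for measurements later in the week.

**1. Why not simply add salt, dilute fivefold and spin?**

That routine would pellet much of the product. These droplets survive salt, and dilution leaves 2 µM protein, above a concentration that already condenses. Yeast Edc3 and Pat1 behave similarly and also resist glycerol, yet dissolve in arginine, which may compete for contacts that salt leaves intact.

**2. What should the student try, and when?**

The student should screen pH-adjusted arginine at 0, 50, 100, 250, 500 and 750 mM, holding protein concentration constant, with salt and glycerol controls. Addition should come within an hour of condensation, since day-old droplets need more and may become unrecoverable. The main batch should stay tagged until measurement day.

**3. How is the condition chosen and checked?**

After microscopy, divide each supernatant's gel band by that from an equal unspun volume. Keep the lowest dose giving nearly full recovery in all purification buffers. Evidence covers few proteins, and clarity does not prove folding, so compare oligomer mass and binding with never-condensed material.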